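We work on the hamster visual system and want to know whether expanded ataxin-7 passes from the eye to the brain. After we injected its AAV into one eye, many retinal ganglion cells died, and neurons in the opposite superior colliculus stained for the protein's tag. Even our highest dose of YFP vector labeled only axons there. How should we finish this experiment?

Put the YFP vector into the same eye as the damaging ataxin-7 dose. Compare against YFP alone, keeping capsid, promoter, timing and total particles alike.

Vector spilling from dying retinal terminals and transducing collicular neurons is a prime candidate for your staining. YFP alone leaves those terminals whole, so even its highest dose cannot argue for protein passage. If collicular cell bodies acquire YFP only when the projection dies, call the spread nonspecific. Direct proof of vector escape is lacking, so check those cells for transgene RNA by in situ hybridization.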